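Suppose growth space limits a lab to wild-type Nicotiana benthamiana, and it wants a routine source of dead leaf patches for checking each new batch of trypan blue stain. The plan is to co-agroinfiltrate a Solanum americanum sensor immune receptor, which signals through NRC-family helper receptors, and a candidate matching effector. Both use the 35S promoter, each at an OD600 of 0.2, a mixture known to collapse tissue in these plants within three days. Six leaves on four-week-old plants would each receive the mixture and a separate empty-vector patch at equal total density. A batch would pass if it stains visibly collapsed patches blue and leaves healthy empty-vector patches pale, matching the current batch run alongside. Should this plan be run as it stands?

Your test needs dependable dead tissue beside dependable living tissue, so the first question is whether the receptor can signal in wild-type plants. N. benthamiana has its own NRC helpers, and you already know that this mixture collapses its tissue within three days. The effector is only a candidate match, and either protein might cause some death by itself when driven by 35S. That would matter for a claim about recognition, but trypan blue enters cells whose membranes have failed, whichever protein caused the failure.

Agrobacterium does more than deliver DNA, since it can provoke defence responses and some yellowing, and the syringe can kill cells where it presses. Either could add blue to a control patch. However, your empty-vector patches receive the same bacterial density and handling, your criterion specifies healthy ones, and a syringe mark is small and easily distinguished from a collapsed patch. Spread from the test patch is also unlikely to interfere, because this kind of death stays largely within the infiltrated area.

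The staining itself could mislead if dried, collapsed tissue took up dye unevenly or if incomplete clearing left living tissue blue. Those effects would also appear with the current batch run alongside, so you could tell them from a fault in the new one. A batch that failed to colour dead cells, or coloured everything, would differ from that reference. Six leaves, each carrying both kinds of patch, give you enough material to keep one odd leaf from deciding the result.

Finally, fully collapsed tissue is a strong positive and says little about small differences in sensitivity. Your stated aim, though, is a routine check that a new batch separates dead from healthy tissue as the current one does, and these patches test that directly.

Yes, run the plan as it stands.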